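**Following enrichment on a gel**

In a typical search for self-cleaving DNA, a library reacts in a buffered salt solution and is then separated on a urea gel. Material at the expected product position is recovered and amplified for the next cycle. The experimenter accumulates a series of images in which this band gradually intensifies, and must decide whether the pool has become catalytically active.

Such bands grow because selection rewards anything migrating there. This includes uncut guanine-rich strands, which carried-over salt can fold within minutes of cooling, even in urea.

To exclude them, chelate divalent metals with twofold excess EDTA, precipitate with ethanol, and wash with 70% ethanol. Redissolve in 7 M urea and EDTA without added salt. Load immediately after five minutes at 90 °C.

The artifact's frequency is unknown, so verify every emerging band. When eluted, heated without salt and promptly rerun, true product stays short, while intact DNA returns to the full-length position.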